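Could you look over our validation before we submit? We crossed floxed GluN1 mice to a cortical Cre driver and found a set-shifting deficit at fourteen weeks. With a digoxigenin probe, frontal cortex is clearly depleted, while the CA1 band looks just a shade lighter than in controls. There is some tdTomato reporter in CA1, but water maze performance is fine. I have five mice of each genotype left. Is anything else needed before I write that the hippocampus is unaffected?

Yes, use those mice to count CA1 neurons that lack NMDA currents. Cre has been active there, and a slightly lighter band could conceal loss in around half the cells. That figure rests on little evidence, so you need your own. Chromogenic signal is nonlinear, expressing cells probably hide their deleted neighbors, and the remainder may be enough for the maze. Counting tdTomato cells could overestimate loss, since the reporter needs one recombination and the knockout needs two.

Slice both genotypes at fourteen weeks. Hold pyramidal cells near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers, and confirm clear spontaneous events. Then apply 20 µM NBQX. Call a cell negative if it had only fast events and these disappear. Call it positive if slow events remain and 50 µM D-AP5 removes them. Virtually every control cell should be positive.

Give negative cells over cells tested, the number of mice, and an exact binomial interval, allowing for clustering within mice. If you must submit first, write that the slight reduction is consistent with mosaic deletion and that substantial functional loss is possible but untested. Describe the maze result separately.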